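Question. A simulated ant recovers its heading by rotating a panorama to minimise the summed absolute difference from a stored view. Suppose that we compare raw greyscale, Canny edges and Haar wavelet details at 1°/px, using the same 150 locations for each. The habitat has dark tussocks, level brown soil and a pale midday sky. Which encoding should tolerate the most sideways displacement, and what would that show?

Model answer. Unequal difficulty of locations is no concern, because all three encodings share them.

However, two of the methods discard uniform regions, while the control retains them. A summed score is ruled by its largest terms, so a method can win simply by dropping a large, misleading contrast. Here that contrast lies between sky and tussock. It probably makes raw pixels align nearby silhouettes, which shift most when the ant moves. Raw greyscale should therefore come roughly last, inviting the mistaken conclusion that intensities carry poor heading information.

That ranking would show little, because the baseline is handicapped. Add a condition with sky pixels set to zero in both stored and current views, leaving other intensities alone, and confirm that this lowers sky-to-terrain contrast. At 1°/px, this can bring pixels level with edges and ahead of wavelets, although the evidence comes from limited simulation. Any wavelet lead is more likely at 0.5°/px, where fine distant detail survives. Report both pixel conditions, and credit an encoding only if it beats the sky-adjusted one.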